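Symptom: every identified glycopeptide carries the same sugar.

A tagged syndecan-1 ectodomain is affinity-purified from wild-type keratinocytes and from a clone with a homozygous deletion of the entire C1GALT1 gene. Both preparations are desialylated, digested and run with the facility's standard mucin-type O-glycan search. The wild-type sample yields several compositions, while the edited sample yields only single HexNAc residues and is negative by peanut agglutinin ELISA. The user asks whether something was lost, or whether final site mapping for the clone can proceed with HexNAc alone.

Diagnosis: Nothing points to a fault. Tn is the expected product of this clone, and the wild-type run shows that the workflow recovers larger glycans.

What to rule out: An all-Tn result deserves suspicion when the disrupted gene is COSMC and the sample was enriched on VVA or searched for Tn only. Losing that chaperone can leave slight synthase activity, producing too little core 1 for the ELISA but enough for MS. Reports conflict on how general this is, so test such samples by allowing Hex1HexNAc1 (+365.1322 Da) and looking for m/z 366.140. Here the gene for the synthase itself has been removed, which closes that route, and the standard search has already verified the product.

Action: Proceed with HexNAc (+203.0794 Da) as the variable glycan on serine and threonine, permitting fully occupied peptides. Use electron-transfer spectra for localization, and identify any sites that cannot be distinguished. Report the mapped glycans as Tn. There is no need to repeat the purification, try another lectin or edit the cells again.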